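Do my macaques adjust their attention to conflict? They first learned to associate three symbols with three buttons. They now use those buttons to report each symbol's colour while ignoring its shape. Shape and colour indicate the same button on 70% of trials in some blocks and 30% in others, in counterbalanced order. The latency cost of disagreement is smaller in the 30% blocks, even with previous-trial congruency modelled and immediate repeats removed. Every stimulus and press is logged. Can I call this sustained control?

What stands out is that you have only three symbols, so each returns within a few trials even after immediate repeats are removed. A distractor can retrieve the response made at its last appearance, speeding the press if the same button is needed. That alone could produce your entire effect.

With congruent proportion p and three buttons, the match probability is p for congruent trials and (1 − p)/2 for incongruent trials. Your gaps are 0.55 and −0.05, so retrieval predicts an interaction of about 0.6 times the matching benefit.

1. Start from the complete logs. Within animal and block, find the last presentation of each trial's symbol, in any colour and at any distance.
2. Give `match` the value +0.5 when the button pressed then is correct now, and −0.5 otherwise. This is the crucial variable.
3. Use ±0.5 for congruency now (`cong`), one trial back (`prev_cong`) and at that last presentation (`last_cong`).
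4. Exclude each symbol's first presentation per block, and trials with an error now, one trial back or at the last presentation.
5. Test whether the interaction depends on block position. If so, analyse first blocks separately to avoid carryover.
6. Fit a multilevel latency model with `cong * block_type`. Keeping the trials fixed, add `cong * prev_cong`, `match` and `cong * last_cong` in separate models. Compare the block interactions and their confidence intervals.
7. Combine `match` with `cong * last_cong`, which represents retrieval of a control state, then remove each and compare fit. They overlap, so expect incomplete separation.

If the interaction goes away, memory for the latest episode is a sufficient explanation. If some survives, you would need unbiased diagnostic symbols to tell control from contingency learning. The human evidence is thin and mixed and may not extend to macaques, so compare your actual shrinkage with the prediction above.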